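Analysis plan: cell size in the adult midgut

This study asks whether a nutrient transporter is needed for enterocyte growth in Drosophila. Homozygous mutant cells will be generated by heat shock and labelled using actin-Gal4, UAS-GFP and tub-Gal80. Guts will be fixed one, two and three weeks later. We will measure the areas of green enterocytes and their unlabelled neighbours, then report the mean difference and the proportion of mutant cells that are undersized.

Labelling will be validated before green cells are treated as mutant. In ovarian follicle cells, this system can label non-mutants from stage 6, probably through excess Gal4, so clones there are scored earlier or genotyped independently. That limit rests on an unquantified observation and is not established for gut. Any similar leak would matter, since mislabelling a third of the green cells would hide about a third of the effect.

1. At each age, we will measure the green fraction in experimental guts (G) and in identically treated guts lacking FLP (L).

2. We will approximate the mutant fraction as m = (G − L)/(1 − L) and contamination as 1 − m/G, assuming that every mutant is green and both groups leak alike.

3. Wherever controls show leakage, conclusions will rest on age-matched clones identified by absence of ubiquitin-driven nuclear RFP.

4. Missing signal alone will not establish genotype, because handling can remove fluorescence and staining from apparently intact cells in ovaries. Guts will be dissected gently, fixed before pipetting and compared with RFP controls unable to form clones.

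Partial penetrance will be claimed only for validated cells.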